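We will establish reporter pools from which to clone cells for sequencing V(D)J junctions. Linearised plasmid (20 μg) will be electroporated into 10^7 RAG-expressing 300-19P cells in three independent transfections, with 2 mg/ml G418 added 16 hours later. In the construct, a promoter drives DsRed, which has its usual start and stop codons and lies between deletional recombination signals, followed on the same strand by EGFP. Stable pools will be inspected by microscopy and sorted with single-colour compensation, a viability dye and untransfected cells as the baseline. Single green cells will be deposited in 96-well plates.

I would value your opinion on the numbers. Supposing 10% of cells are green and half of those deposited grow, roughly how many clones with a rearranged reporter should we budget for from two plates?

This reporter works through the way ribosomes read an mRNA. They scan from the cap, translate DsRed and leave at its stop codon. RAG-mediated deletion removes DsRed, making EGFP the first reading frame and turning the cell green.

Could transcription through an unrearranged copy also give green cells? The transcript may well include EGFP, but without an internal ribosome entry site, a second gene behind a full-length reading frame is translated very poorly. Any trace signal should fall far below that of rearranged cells, and compensation handles DsRed spillover. A clearly green population can therefore be taken as rearranged.

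Two plates provide 192 wells, and half growing gives 96 clones. The 10% frequency affects only sorting time, since every deposited cell has already been selected as green. Roughly 2,000 viable cells would contain enough, before sorting losses.

Budget for about 96 clones with a rearranged reporter, or roughly 80–110 allowing for chance variation in growth. Spread the wells across the three transfections to reduce repeat sequencing of sibling clones.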